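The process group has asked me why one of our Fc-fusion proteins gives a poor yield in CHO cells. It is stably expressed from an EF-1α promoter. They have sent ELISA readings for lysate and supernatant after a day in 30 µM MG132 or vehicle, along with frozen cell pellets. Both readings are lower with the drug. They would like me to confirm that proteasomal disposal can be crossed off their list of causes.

I cannot cross it off yet, because these readings reflect production as well as disposal. A day of strong MG132 treatment may have depleted the transcript, and a constitutive promoter is no guarantee against that. If mRNA dropped to a quarter while removal from the cell halved, I would see half as much cellular protein despite real stabilization.

I have no direct evidence of this for EF-1α in CHO cells, so the pellets go to RT-qPCR first. I need DNase treatment, controls without reverse transcriptase, and references that hold steady at equal RNA input. Then I can set 2^(−ΔΔCt) beside each protein ratio. If both are down, I will report the experiment as inconclusive.

For the repeat, I will try 1–10 µM over 2–8 hours and require polyubiquitin buildup with intact viability and mRNA. I will concentrate weak supernatants and check insoluble material. A short pulse-chase will address turnover directly. If both MG132 and epoxomicin slow the loss of label from cells plus supernatant, the proteasome stays on the list.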